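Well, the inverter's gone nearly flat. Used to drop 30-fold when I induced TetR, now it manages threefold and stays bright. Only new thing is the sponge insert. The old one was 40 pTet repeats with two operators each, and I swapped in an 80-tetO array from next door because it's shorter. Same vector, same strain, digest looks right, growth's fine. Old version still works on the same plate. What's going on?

The new array is probably a stronger sponge, leaving too little TetR to repress your reporter. Both have 80 operators on paper, but bare operators tend to sequester TetR better than those inside pTet, so you need fewer. Transcription initiation may interfere with binding even without a downstream gene, though that mechanism is unproven, and spacing and operator variant also affect binding. Alternatively, the old insert may lower plasmid copy number or have lost repeats, so your working sponge was smaller than you thought.

Run a full TetR induction curve with both sponges and empty vector. Repression that needs more inducer supports titration, though you may hit maximum expression first. Long-read sequence both plasmids and compare copy numbers by qPCR. If counts and copies match, that points to binding per site.

To fix it, try 10, 20 and 40 operators, cloned in a recA strain at 30°C, or strengthen TetR's ribosome binding site. Use the old sponge meanwhile.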